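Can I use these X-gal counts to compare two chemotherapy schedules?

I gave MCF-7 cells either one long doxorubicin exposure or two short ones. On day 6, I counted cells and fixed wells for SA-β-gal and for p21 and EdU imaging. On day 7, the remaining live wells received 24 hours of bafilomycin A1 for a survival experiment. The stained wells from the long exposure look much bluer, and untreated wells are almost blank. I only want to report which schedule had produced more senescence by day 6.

The usual approach is to count the percentage of blue cells, and its weakness is that the color depends on a lysosomal enzyme. In cells previously given bafilomycin, staining can remain almost absent for a week after washout even though they stay enlarged and p21-positive. For such samples, you would leave SA-β-gal out of the definition and score DNA content, size and arrest.

Your wells were fixed on day 6, however, and bafilomycin was first used on day 7. It cannot have affected them. The usual count is right for your question, and I would do it this way.

1. Confirm that both schedules were stained with the same pH 6.0 solution for the same time, and that the wells were not confluent.
2. Photograph random fields under identical illumination, and have someone hide the treatment labels.
3. Choose one threshold for a positive cell, using the untreated wells as your reference. Count individual cells, because large cells can make a well look bluer without being more numerous.
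4. Score a few hundred cells per well and divide positives by the total scored.
5. Multiply that fraction by the matching day 6 cell count. Report both the fraction and positive cells per well, since the schedules may differ in how many cells they kill or allow to regrow.
6. Check that your p21 and EdU images rank the schedules the same way. SA-β-gal is not specific enough to establish senescence by itself.
7. Average replicate wells within each experiment, and compare schedules across independent experiments.

If the counts bear out your impression and the arrest markers agree, report that the long exposure produced more senescence by day 6, stating whether that means a larger share, a larger number or both. The later survival experiment requires no change to this analysis.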